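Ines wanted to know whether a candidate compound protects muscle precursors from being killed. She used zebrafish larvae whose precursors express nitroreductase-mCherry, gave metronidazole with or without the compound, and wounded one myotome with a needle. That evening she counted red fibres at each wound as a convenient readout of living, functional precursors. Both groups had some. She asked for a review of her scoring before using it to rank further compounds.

Most people would compare the red fibre counts and favour whichever treatment gave more. That could reward a compound that protects nothing. After ablation, existing fibres can turn red within hours of injury, probably by absorbing mCherry released from dying precursors. No fusion is required. Ines should describe her wound-confined fibres as probable uptake, noting that earlier labelling cannot be excluded.

For the screen, she should include vehicle larvae and unwounded myotomes, although neither will reproduce an effect that needs both ablation and injury. She should collect stacks of the same myotomes at fixed settings before wounding, a few hours later and daily for three days. Fibres that were already red, or that redden early and fade, must be excluded and reported. Only fibres gaining lasting label at about one to two days, as timed in vehicle larvae, are candidates for repair.

Protection itself should be scored by counting intact mononucleate precursors against vehicle controls, leaving out fast-moving phagocytes full of debris. An independent reporter will reveal survivors that the transgene misses.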